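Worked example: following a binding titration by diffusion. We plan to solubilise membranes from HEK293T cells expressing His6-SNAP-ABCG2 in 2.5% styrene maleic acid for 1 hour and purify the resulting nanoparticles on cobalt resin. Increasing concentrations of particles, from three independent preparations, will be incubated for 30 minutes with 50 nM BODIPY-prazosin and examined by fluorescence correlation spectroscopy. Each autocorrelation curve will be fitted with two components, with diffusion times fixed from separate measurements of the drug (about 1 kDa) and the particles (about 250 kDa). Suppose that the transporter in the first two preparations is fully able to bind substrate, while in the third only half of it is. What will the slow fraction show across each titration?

Diffusion time scales roughly with the cube root of mass, so a 250-fold mass difference gives about a sixfold separation, enough to resolve two components with fixed times. The slow fraction then reports the share of drug bound, provided binding does not greatly alter its brightness. Thirty minutes should be ample, since even a slow dissociation rate of 0.01 per second gives equilibration within minutes.

The first concern is what saturates. Drug is fixed at 50 nM while sites increase, so the drug eventually runs out. With sites in excess, the bound fraction is approximately S/(Kd + S), where S is the active site concentration. For an illustrative Kd of 1 µM and one site per particle, 0.1, 1 and 10 µM particles bind about 9%, 50% and 91% of the drug, against 5%, 33% and 83% for half-active particles. Since 1 µM is already 0.25 mg/mL, the material may well run out before a plateau appears.

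The lipophilic drug could also associate with lipid, polymer or contaminants. Purification removes most free polymer and empty discs, but at roughly 100 lipids each, 1 µM particles still provide a lipid volume fraction near 0.0001. A partition coefficient of 1,000 would give about a tenth as much binding as the site above, while 10,000 would rival it. Some background is therefore plausible and would narrow the gap between preparations, though it would have to dominate to erase it. Competition with an ABCG2 inhibitor such as Ko143 would estimate its share.

The slow fraction should rise with particle concentration in all three titrations. The first two should overlap, while the third should have about half the initial slope and need about twice as many particles for the same specific binding. It approaches the same eventual plateau, because adding particles makes up for the inactive ones.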